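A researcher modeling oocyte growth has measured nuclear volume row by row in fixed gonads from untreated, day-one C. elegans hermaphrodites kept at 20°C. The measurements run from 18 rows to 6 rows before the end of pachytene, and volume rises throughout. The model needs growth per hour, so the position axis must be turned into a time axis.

A nucleus spends longer in each row as it advances through pachytene. If its local speed is v, crossing one row takes 1/v hours, and crossing n similar rows takes n/v. Successive intervals add, giving

hours = Σ(rows in region ÷ regional speed).

Speed is about 1.2 rows per hour on leaving the transition zone, 0.79 from 20 rows before pachytene ends, and 0.57 from 12 rows before. The conventional one row per hour comes from nucleotide labeling, which averages travel from meiotic entry and conceals this decline.

The measured interval contains six rows in each slower region. Its duration is therefore 6/0.79 + 6/0.57, or about 18 hours. Calling it 12 hours would inflate average growth by half. Locally, growth per hour equals volume gained per row multiplied by v, so a uniform conversion could also make steady growth seem to accelerate.

These speeds rest on small samples. To check them, photoconvert a three-row band of Dendra2-tagged H2B in each region, reimage about ten hours later, and divide its center's displacement by the elapsed time.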